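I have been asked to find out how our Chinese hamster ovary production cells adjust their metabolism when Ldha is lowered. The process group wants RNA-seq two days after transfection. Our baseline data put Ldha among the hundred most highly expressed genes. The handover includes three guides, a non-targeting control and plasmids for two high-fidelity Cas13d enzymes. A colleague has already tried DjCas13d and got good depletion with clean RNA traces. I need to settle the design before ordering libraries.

I will use hfCas13d, because Ldha is so abundant. Binding a target switches on Cas13d's cutting of bystander RNAs, and more target means more active enzyme. Under that load, DjCas13d can push hundreds of genes up or down, which I would mistake for metabolic adaptation. With the same spacers, hfCas13d usually depletes about as well and disturbs far less.

My colleague's traces do not settle this, since the distortion can leave rRNA looking intact. The non-targeting control will not remove it either, because its enzyme stays inactive.

The evidence comes from a few targets in human and mouse lines, and other labs' results are mixed, so I must check it in hamster cells. I will co-express an untargeted fluorescent protein and, at 24 to 48 hours, divide its signal with the Ldha guide by its signal with the control guide, separately for each enzyme. A ratio repeatedly below one suggests bystander cutting, though a normal ratio proves little.

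If depletion disappoints, I will try more guides first. Key hits get confirmed with siRNA.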